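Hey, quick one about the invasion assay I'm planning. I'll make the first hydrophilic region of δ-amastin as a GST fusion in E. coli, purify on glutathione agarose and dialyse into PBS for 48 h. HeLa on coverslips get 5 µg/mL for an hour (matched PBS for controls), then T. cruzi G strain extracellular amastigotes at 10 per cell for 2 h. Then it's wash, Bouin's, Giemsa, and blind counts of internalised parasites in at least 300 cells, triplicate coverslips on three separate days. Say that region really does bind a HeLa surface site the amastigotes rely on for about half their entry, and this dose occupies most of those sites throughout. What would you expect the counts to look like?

The expected size of the effect follows from the share of entry that uses the site and the share of sites blocked. If the site supports half of entry and the fusion occupies roughly 80 to 90% of it, about 40 to 45% of entry is lost, assuming that entry scales with free sites. The remaining routes stay available, so even complete occupancy would leave about half.

One concern is that PBS does not control for the GST tag, which might itself alter uptake. However, 5 µg/mL of a roughly 30 kDa fusion is only about 0.17 µM, and GST has no established activity on HeLa cells likely to change entry appreciably at that level. To hide the expected effect, it would have to nearly double the remaining uptake, which is implausible. Material carried over from purification is similarly unlikely to matter, because dialysis removes free glutathione and HeLa cells respond weakly to endotoxin. An equimolar GST-only group would help attribute the effect to amastin, but its absence does not change the prediction.

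A second concern is that Giemsa staining can make attached parasites look internalised. Washing removes most loose parasites, and Bouin's fixation helps to show the vacuolar halo around those inside. A few misclassified parasites would soften the difference slightly, but they would have to dominate the counts to erase it. Two hours is too short for replication to contribute.

The treated coverslips should therefore show clearly fewer internalised amastigotes, at roughly 55 to 65% of the PBS count. For illustration, 100 parasites per 300 control cells would become about 60. The percentage of infected cells should also fall, perhaps by somewhat less if many cells take up several parasites. Absolute counts will vary between days, but this partial inhibition should be visible in each experiment.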